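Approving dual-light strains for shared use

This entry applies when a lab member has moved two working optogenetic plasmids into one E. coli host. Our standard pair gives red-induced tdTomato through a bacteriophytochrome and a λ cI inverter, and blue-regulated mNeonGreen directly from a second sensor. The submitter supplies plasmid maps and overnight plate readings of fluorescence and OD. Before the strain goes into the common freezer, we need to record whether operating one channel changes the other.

Most submitters first check that inducing tdTomato does not reduce green, and pass the strain if it does not. This misses suppression in the uninduced culture. There, cI is at its highest and can lower a circuit with no designed cI target.

1. **Record expected cI for every light combination.** This is the main step, because reporter brightness shows the opposite of repressor level. Provisionally predict lower green wherever tdTomato is off.

2. **Check the maps for a second cI inverter.** Two feed a common pool, so either output needs both inducing lights for strong expression. Such a strain is an AND gate.

3. **Measure both reporters on a two-light grid with zeros and biological replicates.** Include red around 1–2 µW/cm², because half-maximal activation can occur there. Include blue alone, because strong blue may activate the red sensor. Enter pulsed doses as peak intensity × fraction of time on.

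4. **Calculate R = P(tdTomato on) / P(tdTomato off).** P is background-corrected green fluorescence per OD at one blue setting that permits expression. The direction matters: above one suggests repressor-associated suppression, while below one suggests burden. Near one may reflect independence or cancellation.

5. **Repeat with the inverter-free red sensor.** If green loses its red dependence, the inverter is implicated. Removal reverses the light response and can cut maximal output about sevenfold, so burden is not matched.

6. **If the cause matters, delete tdTomato but retain the inverter.** Suppression should persist without reporter load. A DNA-binding-defective cI would test whether binding is needed. Both checks remain proposals.

7. **File R and the control result with the stock.** Supporting evidence is limited, some pairings show no suppression, and costly outputs may make burden dominate. For independent control, prefer a pairing verified with the inverter-free red circuit.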